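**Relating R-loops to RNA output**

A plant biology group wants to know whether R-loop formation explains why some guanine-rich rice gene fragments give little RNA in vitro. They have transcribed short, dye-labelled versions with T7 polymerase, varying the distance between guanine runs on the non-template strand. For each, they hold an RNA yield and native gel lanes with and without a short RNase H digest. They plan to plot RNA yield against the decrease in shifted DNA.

Shifted bands arise when RNA stays paired with its template and displaces the other strand. That strand may fold into its own G-quadruplex, giving a faster R-loop band, or share one with the RNA, giving a slower band. A mild digest usually removes the slower species but spares part of the faster, especially when quadruplex loops are a single nucleotide.

The proposed horizontal axis therefore mixes abundance with digestibility. Closely spaced variants can look poor in R-loops while being rich in them, which could hide or even reverse a relationship with RNA output.

Plot yield against 100 × (faster + slower) / total lane DNA, measured without digestion at a common transcription time. First validate the bands. Neither should form with ITP and GMP in place of GTP, and only the faster should form with 7-deaza-GTP and GMP. Neither should align with a quadruplex-only marker, made by slowly cooling untranscribed DNA in 100 mM KCl and 40% PEG-200.

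Laboratories report differing sensitivities, so run digestion time courses on your own templates at 25 and 37 °C beside that marker.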